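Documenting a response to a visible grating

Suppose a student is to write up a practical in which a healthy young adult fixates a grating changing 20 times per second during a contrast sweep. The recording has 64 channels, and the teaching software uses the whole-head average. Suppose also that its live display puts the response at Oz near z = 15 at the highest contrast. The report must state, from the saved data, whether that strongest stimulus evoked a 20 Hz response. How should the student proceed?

Keep the whole-head average and confirm the response in the ordinary way. After dealing with any bad channels, average the one-second epochs from the highest contrast step and compute the amplitude spectrum at Oz. Calculate z as the 20 Hz amplitude minus the mean of the surrounding bins, divided by their standard deviation. Use six bins per side, leaving out 19 and 21 Hz.

A different reference is called for when such recordings are used to estimate contrast or orientation thresholds. Those estimates depend on weak responses near the significance cutoff, and referencing to the mean of O1, O2, Oz, POz and Iz raises z-scores and improves their repeatability within a session.

Here the question concerns only the presence of a response that already lies far above the cutoff of 2.33. A still larger z-score would give the same answer. The student should therefore show the spectrum, give the z-score under the existing reference, and report that the grating evoked a response.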